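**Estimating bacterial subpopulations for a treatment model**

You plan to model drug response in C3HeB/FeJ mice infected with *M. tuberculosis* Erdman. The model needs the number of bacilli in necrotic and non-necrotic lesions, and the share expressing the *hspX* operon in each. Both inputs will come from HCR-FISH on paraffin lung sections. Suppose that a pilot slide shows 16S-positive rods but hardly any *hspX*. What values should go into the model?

**Problem.** Enter nothing until you have checked the preparation. Heat retrieval labels enough rRNA to look successful while leaving bacilli unseen, which would distort your totals and possibly your proportions. Treating the envelope in stages reveals more bacilli and allows operon mRNA detection in both lesion types. Improved probe entry is one possible reason, and unmasking of crosslinked RNA is another.

**Check.** Not all laboratories see the same benefit. Before making recombinant esterases, run your normal enzymes, such as lysozyme/achromopeptidase, with probes for 16S, a transcript known to be expressed and a negative control. If rRNA is evident but specific mRNA is sparse, use the remedy below.

**Remedy.** Cover rehydrated 5 µm sections with 100 µL of each solution, including 200 U SUPERase·In. Work at 37°C unless directed otherwise. This sequence works, although not every step is proven necessary.

1. Digest for 1 hour with 1 µg/mL amylase and 1:1000 pullulanase in 20 mM sodium acetate, pH 5.
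2. Soak for 15 minutes in 1% SDS in PBS at room temperature.
3. Incubate for 10 minutes with 10 µg/mL proteinase K in 10 mM Tris, pH 7.
4. Allow 40 minutes with 30 U achromopeptidase in 10 mM Tris, pH 8.5.
5. Expose for 2.5 minutes to 0.2 M HCl.
6. Treat for 2 hours with 1 mg/mL *M. smegmatis* trehalose dimycolate hydrolase and 1.5 mg/mL mycobacteriophage lysin B in 50 mM Tris, pH 8, 100 mM NaCl and 25 mM MgCl₂.
7. Leave for 1 hour in 10 mg/mL lysozyme in Tris-EDTA, pH 7.
8. Heat for 15 minutes at 95°C in Tris-EDTA, cool slowly, wash and prehybridize.

**Model inputs.** Verify the gain on an adjacent section with unchanged mountant and imaging settings. Mark late lesions whose rRNA stays faint as unscorable. Elsewhere, enter the 16S-positive count as detected bacilli, and divide double-positive bacilli by that count for the expressing share.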